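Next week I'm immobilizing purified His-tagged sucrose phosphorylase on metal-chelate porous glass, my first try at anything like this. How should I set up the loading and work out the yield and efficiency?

Start with 50 mg of buffer-rinsed glass and 1 mL of enzyme at 2 mg/mL in 50 mM HEPES, 300 mM NaCl, pH 7.5. Desalt the stock first, since imidazole and EDTA interfere with binding. Rotate at room temperature for two hours, avoiding stir bars, which grind glass. Keep an enzyme-only control and a glass-only blank alongside.

Wash three times, then measure protein and activity in the starting solution, control, supernatant and washes. Assay a few milligrams of well-shaken glass with sucrose and phosphate, following glucose 1-phosphate in timed samples.

Bound protein is offered minus unbound protein, provided nothing precipitates. Yield is bound divided by offered protein. Efficiency is total activity on the glass divided by (mg bound × starting U/mg). If either is poor, try half the loading.

Use protein because mixing with a carrier can inactivate dissolved enzyme even when the control stays stable. Counting that loss as binding overstates yield and understates efficiency. Lower U/mg in the supernatant reveals it.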